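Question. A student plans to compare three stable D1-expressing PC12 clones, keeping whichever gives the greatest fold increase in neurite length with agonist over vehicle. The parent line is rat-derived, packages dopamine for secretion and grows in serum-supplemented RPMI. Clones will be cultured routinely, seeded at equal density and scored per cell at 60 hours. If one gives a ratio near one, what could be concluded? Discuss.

Model answer. Unequal cell numbers are the familiar worry with clones, but equal seeding and scoring per cell address that. The weak point is a ratio whose denominator comes from cells able to make the stimulus. Wherever an internal supply reaches the detector, the reference value rises and the ratio sinks toward one, even in a highly responsive system. Self-reactive T cell receptors can be wrongly discarded this way: cells given no test protein already activate them, probably by presenting pieces of their own.

Here dopamine is the supply and D1 the detector. A ratio near one could mean either that the clone cannot respond or that it is responding already, so the student might throw away an excellent clone. Long neurites in its vehicle wells, relative to parental cells, would favour the second reading.

PC12-derived cells with D1 extend neurites without added agonist, apparently through self-stimulation, and being stably selected is no protection. The student should grow and plate all clones in 10 µM haloperidol to block the receptor, then wash thoroughly a day after plating. Because outgrowth resumes after washout alone, both agonist and vehicle wells need 10 µM reserpine throughout to deplete dopamine. Clones should then be judged by agonist minus vehicle length.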